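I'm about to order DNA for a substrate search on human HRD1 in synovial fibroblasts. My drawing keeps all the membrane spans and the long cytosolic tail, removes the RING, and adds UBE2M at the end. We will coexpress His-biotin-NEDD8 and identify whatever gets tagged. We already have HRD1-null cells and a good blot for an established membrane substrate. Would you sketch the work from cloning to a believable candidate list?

Add two short constructs to that order. Your design preserves the native layout, but a multipass ligase fused this way can give a clear expression band and hardly any NEDD8 transfer. A small cytosolic fragment can succeed where it fails, even on a substrate anchored in the membrane.

For the first extra construct, use conservation and predicted structure to pick the smallest tail domain that might bind substrates or their ubiquitin chains. For the second, extend it through the neighboring interaction region. Leave the RING out of both. Don't reject a segment because it is annotated as binding ubiquitination machinery, since such domains can be enough. Keep your present design as the comparison.

Next, put each fusion into the null cells with tagged NEDD8, and run unfused HRD1 beside them. Ask whether the fusion is present, whether total NEDD8 conjugates rise, and whether your established substrate becomes modified. You need three yeses. Drop anything that is merely expressed, however natural it looks. If all fail, revisit the boundaries before booking instrument time.

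Scale up two working fusions if you have them, because the endpoints can strongly affect yield. Purify over nickel and then streptavidin, and identify the proteins by mass spectrometry. Free UBE2M and a binding-defective fragment will help expose incidental labeling. Judge each list by its known partners and its enrichment over controls, since length says little about specificity.

Finally, return to intact HRD1. Test your favorites by endogenous co-immunoprecipitation, binding with purified proteins, and denaturing ubiquitination assays after changing HRD1 levels.

I can't promise that the fragments will win. The precedent is qualitative and limited to AMFR, with no known false-positive rate. HRD1 also recognizes clients from the lumen and within the bilayer, which a tail fragment may miss. Your pilot blots will tell you which construct to trust.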